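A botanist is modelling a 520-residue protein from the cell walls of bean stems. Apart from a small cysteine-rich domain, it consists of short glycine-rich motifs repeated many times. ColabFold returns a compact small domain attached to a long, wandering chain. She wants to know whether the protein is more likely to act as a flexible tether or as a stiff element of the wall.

Begin with the input. AlphaFold2 draws structural information from aligned sequences, so define the depth at position i as N(i), the number of sequences without a gap there.

Unrelated proteins can match through composition alone, so searches suppress biased matches. This probably explains why ColabFold's MMseqs2 search can leave N(i) near one across repeats while covering an adjacent domain. With so little information, AlphaFold2 tends to draw coil. Disorder and an unsuccessful search can thus produce the same picture.

It follows that she must measure N(i) and, where it is low, try to raise it. She should search the unmasked protein with Jackhmmer against UniRef90, small BFD and MGnify, merging hits with at least 50% coverage and 20% identity as a start. This can yield hundreds of times more sequences. After confirming that N(i) rose in the repeats, she should predict five Amber-relaxed models with eight ensemble passes.

A topology that recurs across runs is an alignment-dependent hypothesis. Since the approach is little tested and hits may share only composition, she needs diffraction or NMR on wall-like material to judge it.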